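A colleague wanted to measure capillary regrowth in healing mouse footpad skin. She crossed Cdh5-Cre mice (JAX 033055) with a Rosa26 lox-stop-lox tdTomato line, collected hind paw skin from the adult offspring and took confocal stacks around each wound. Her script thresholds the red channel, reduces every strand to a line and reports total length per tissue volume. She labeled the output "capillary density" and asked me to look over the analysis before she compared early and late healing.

My review was that the script may be measuring nerves along with capillaries. Although this driver is considered endothelial, it also recombines in nearly all lumbar dorsal root and nodose ganglion neurons. The promoter is probably active briefly in the embryonic sensory lineage. Excision is permanent, so adult neurons need not express Cdh5 to stay labeled. Lumbar sensory neurons supply the footpad, and cytoplasmic tdTomato will probably fill their axons. Once reduced to a line, an axon counts just as a capillary does.

I recommended these steps, of which the first matters most.

1. Stain the skin for an endothelial marker such as CD31, and trace only marker-positive tubes. Treat other red strands as possible axons.
2. Section lumbar dorsal root ganglia from several untreated adults of this cross. Examine the sympathetic ganglia supplying the limb separately. The driver spares sympathetic stellate neurons, so a negative sympathetic ganglion cannot clear the sensory ones.
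3. Stain for NeuN and CD31, and divide the number of red NeuN-positive cells by all NeuN-positive cells. Vessels provide the internal positive control, and reporter-negative littermates reveal autofluorescence.
4. If the experiment needs unlabeled sensory nerves, consider Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons. Keep the vessel stain, because both drivers label blood lineages, including wound macrophages. Cdh5-CreERT2 induced in adults should also work, but needs verification.
5. If she later uses a functional allele to alter healing, she should test it with both constitutive drivers and confirm endothelial activity in each. An effect confined to Cdh5-Cre would implicate neurons without excluding a vascular contribution.

I added that the evidence is limited to one strain and one Rosa26 allele. A sensitive tdTomato reporter probably behaves the same way, and her own ganglion sections will settle that.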